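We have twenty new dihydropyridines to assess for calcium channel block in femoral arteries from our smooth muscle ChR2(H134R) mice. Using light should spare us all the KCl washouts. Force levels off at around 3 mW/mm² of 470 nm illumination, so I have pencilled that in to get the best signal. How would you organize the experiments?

Brightly lit ChR2 arteries can contract almost fully with their L-type channels blocked. The likely explanation, inferred only from pharmacology, is calcium flowing through the opsin. Your proposed setting could therefore make all twenty compounds look feeble.

Spend the first sessions choosing the light level. Calibrate at the vessel, using neutral density filters if the LED is unsteady at low output. Collect seven-minute responses between 0.01 and 7 mW/mm², concentrating on the dim end. Then collect them again with 1 µM nifedipine, which should all but erase KCl contraction.

Fit each series to T = Tmax/[1 + (EL50/I)^s], where I is irradiance, EL50 is the midpoint, and s is the slope. Find where the nifedipine curve climbs past 5% of the control tension at the same irradiance, and choose a level below that. ChR2 also drives alkalinization, so anything over 0.1 mW/mm² needs an intracellular pH check.

Next, screen on new segments, dimming further if your nifedipine control leaves appreciable force. Finally, check the compounds' stability in blue light and confirm hits by patch clamp.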